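Passing a milestone does not guarantee finishing, so milestones tend to exaggerate success. Fly larvae with a weakened pathway for making moulting hormone may moult once when fed cholesterol, probably through residual enzyme activity, and develop no further. Scoring that moult as rescue makes a failing pathway look repaired.

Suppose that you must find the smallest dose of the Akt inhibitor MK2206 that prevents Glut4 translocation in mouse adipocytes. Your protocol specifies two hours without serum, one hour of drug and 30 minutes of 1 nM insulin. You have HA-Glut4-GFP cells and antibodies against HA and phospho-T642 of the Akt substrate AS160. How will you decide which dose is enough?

One available readout is only a milestone, and could stay positive after the outcome has failed.

| Role | Larvae | Adipocytes |
|---|---|---|
| Milestone | One moult | AS160 phosphorylation |
| Outcome | Full development | Surface Glut4 |
| Mistake | "They are rescued" | "They still respond, so add drug" |

The match implies no shared mechanism. For reasons still unknown, MK2206 can abolish translocation while leaving substantial phospho-T642, so titrating the band away can overdose. Results vary by laboratory, so test your own cells:

- Apply vehicle or 0.01–10 µM drug in half-log steps, with and without insulin.
- Measure HA/GFP without permeabilizing.
- Divide the insulin-induced rise at each dose by the rise with vehicle.
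- Choose the lowest dose giving 0.1 or less, expecting about 1 µM.
- Confirm that resistant Akt2-W80A restores translocation there.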